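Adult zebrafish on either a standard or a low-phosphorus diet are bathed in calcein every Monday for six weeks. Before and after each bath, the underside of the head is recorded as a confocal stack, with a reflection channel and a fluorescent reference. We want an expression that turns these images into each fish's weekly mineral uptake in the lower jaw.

Start with what emits light. Calcein labels bone, but also enters the dead, keratinized caps of breeding tubercles in the jaw's skin. A projection therefore contains

I = bone + caps + background.

Subtracting background and the prestaining image leaves

ΔI = Δbone + Δcaps.

The cap term survives because caps take up dye in the same bath. Nor does it cancel between Mondays: shedding removes it within a day, often after spawning, and staining returns after 7–14 days. Constant bone uptake can thus appear to fall and recover.

One intensity cannot determine two unknowns, so separate them by depth. In each stack, locate the surface by reflection, identify the superficial hollow cones in orthogonal views, and mask the epidermis before projecting. Choose a landmark-defined dentary region away from the cones, which may shade it. Then

F = (mean bone − mean background) / mean reference,

and uptake = F(after) − F(before).

This correction follows from anatomy, and the cap term's size is unmeasured. Estimate it by comparing masked and unmasked values, and validate against histology.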